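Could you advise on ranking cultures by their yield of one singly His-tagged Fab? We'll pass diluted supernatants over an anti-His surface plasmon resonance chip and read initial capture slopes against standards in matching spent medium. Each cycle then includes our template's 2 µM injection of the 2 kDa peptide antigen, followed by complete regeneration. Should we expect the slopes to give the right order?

Medium effects would be most people's concern, but your matched standards cover those. You do have a loosely held layer meeting fresh liquid, and anything read after such a layer lifts describes a depleted surface. Rinsed producer cells give poorer harvests, probably for a similar reason.

On these chips, antigen binding can apparently dislodge Fab beyond what blanks correct. Peptide curves then sag, and kinetic work needs truncated association fits and a free dissociation offset.

To bias your ranking, however, the loss would have to precede the reading. Your slopes are recorded before any peptide arrives, and regeneration resets the surface. Fab may well leave, but it can't change a number already taken. Expect the right order: convert slopes to concentrations with your standard curve, correct for dilution, and rank as planned.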